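Feed carbon-13 acetate to trypanosome parasites growing in serum, and their fatty acids look unlabelled. They are making fatty acids, but the new molecules probably vanish into a large pool, partly scavenged from the serum.

Or compare how resting and dividing cells survive stress. Many dividing cells retreat into rest, survive better, and lift their original group's average, so resting seems less protective than it is. Both measurements blend members that behave differently.

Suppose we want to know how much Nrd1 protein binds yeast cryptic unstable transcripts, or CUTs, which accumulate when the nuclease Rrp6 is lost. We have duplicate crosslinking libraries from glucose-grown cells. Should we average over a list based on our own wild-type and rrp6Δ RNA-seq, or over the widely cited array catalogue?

The catalogue, like the label "dividing", vouches for members that may now behave otherwise, and averaging blends them in. Entries indifferent to Rrp6 could dilute Nrd1 binding as scavenged fat probably dilutes label. That is a suspicion, but in nucleosome profiles the unconfirmed fifth supplies most of an apparent 3′ dip, probably through misclassification.

So take the first route, and retest every catalogue entry. Using replicated, strand-specific, depth-normalised coverage, calculate (mutant + 1)/(wild type + 1) along each transcript. Confirm those with a sustained rise of about twofold or more. Plot binding for confirmed and unconfirmed entries separately, and describe CUTs from the confirmed set.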